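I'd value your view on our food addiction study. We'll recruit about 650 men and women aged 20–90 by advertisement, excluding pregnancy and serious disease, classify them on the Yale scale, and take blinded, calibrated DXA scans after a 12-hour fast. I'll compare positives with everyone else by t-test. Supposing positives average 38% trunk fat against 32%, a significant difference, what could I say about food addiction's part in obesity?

DXA estimates fat from the attenuation of two X-ray energies, and with fasting and calibration, hydration or gut contents won't produce six percentage points. The fat would be real, so the question is what gap you would see if food addiction had no connection with it.

Sex is the strongest candidate, because women tend to score positive more often and carry a higher fat percentage. As a rough estimate, if women average eight points more trunk fat and make up 85% of positives against 65% of the rest, that yields only 1.6 points. Positives would need to be around ten years older to add another point or two, and they are more often younger, which would hide some of the gap. Smoking, medication and inactivity could contribute, but even a five-point effect that was 20 percentage points commoner among positives would add just one point. These imbalances could trim your difference, but are unlikely to explain it all.

Direction is harder to dismiss. The scale asks about failed attempts to cut down and distress over eating, which living with obesity can itself promote. That could produce the same result.

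You could say that food addiction is associated with about six points more trunk fat in your volunteers, roughly three to nine if about 30 test positive. Report a regression adjusted for sex and age alongside the t-test, and I would expect most of the gap to remain. It would be consistent with a contribution to obesity, but showing cause would need longitudinal or intervention data.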